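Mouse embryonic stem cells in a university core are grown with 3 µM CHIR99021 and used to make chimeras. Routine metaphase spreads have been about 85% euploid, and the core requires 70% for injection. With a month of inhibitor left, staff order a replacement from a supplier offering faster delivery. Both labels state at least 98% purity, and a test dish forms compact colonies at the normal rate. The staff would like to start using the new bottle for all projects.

Question 1. Do the labels and the test dish show that the cells will remain fit for injection?

Answer. They do not, because neither reveals chromosome number. In rat ES cells, CHIR99021 of similar stated purity from a different supplier can raise aneuploidy twofold or more in about three passages, with no obvious change in growth or survival. Aneuploidy in turn reduces germline transmission. The evidence for the supplier effect is narrow and does not establish that mouse cells respond alike. The core should find out on expendable cells, since changing back would not repair chromosomes already lost.

Question 2. How should the core test the replacement?

Answer. First, it should freeze the project cultures or keep them in the original inhibitor, reserving enough for a control and reordering if needed. It should also decide how large a decline it could accept.

Next, staff divide one vial of karyotyped cells between media that differ only in the source of CHIR99021, repeating this with another line or thaw if possible. They grow both cultures for at least three passages of roughly two days each. They then score G-banded metaphases without knowing the source, noting which chromosomes are lost or gained. Twenty per culture expose only gross damage, whereas about 55 give an 80% chance of detecting a 25-point decline.

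Question 3. How do the counts lead to a decision?

Answer. Let a and b be the euploid fractions with the original and replacement products, from m and n metaphases. The decline is a − b, and its approximate 95% margin is 1.96 × √[a(1 − a)/m + b(1 − b)/n].

The core switches only if b is at least 0.70 and the decline plus its margin is below the chosen limit. If both fractions were near 0.85 with 55 metaphases each, the margin would be about 13 points, so a 10-point limit would call for more scoring. If the replacement fails, staff return to the original supplier and to cells that were never exposed. In every case, they log supplier and lot with each karyotype and check the chromosomes again before injection.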